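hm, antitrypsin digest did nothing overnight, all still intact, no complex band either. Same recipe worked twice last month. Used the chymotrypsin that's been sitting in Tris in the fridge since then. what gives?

Your chymotrypsin has most likely digested itself. It stays active in Tris near pH 8, even in the fridge, and a month can ruin it, especially without calcium. The missing complex band fits, because live enzyme meeting active antitrypsin should give complex, cleaved protein or both.

Make a fresh stock from powder at 1 to 2 mg/mL in 1 mM HCl with 2 mM calcium chloride, and freeze single-use aliquots. Your antitrypsin should be reusable, so test a little of the failed digest before committing the rest.

Set up two small reactions with fresh enzyme, one containing the failed digest and one a trusted antitrypsin aliquot. Use about one enzyme per two antitrypsin molecules, roughly 1 µg to 4 µg, so that complex is easy to see. After 15 minutes at room temperature, add 1 mM PMSF before the SDS buffer, to prevent digestion as the protein unfolds. Run them beside untreated protein, looking for complex around 70 to 80 kDa and cleaved protein about 4 kDa below intact.

1. If both react, the old stock was dead. Add fresh enzyme to the rest at your usual ratio and check an early time point.

2. If only the trusted aliquot reacts, the problem is in your sample. Check the pH and whether protease inhibitors carried over from purification, then exchange into fresh buffer. If it still resists, run a native gel, since polymerised or latent antitrypsin looks intact on SDS-PAGE but forms no complex. That would mean a new preparation.

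3. If neither reacts, suspect the powder or a shared buffer. Remake the buffer and check the enzyme against a chromogenic chymotrypsin substrate or casein, replacing it if it's inactive.

If you just want cleaved antitrypsin and the exact site doesn't matter, Glu-C usually gives better recovery because it isn't trapped as complex. Stay with chymotrypsin if this batch has to match last month's or serve as an NMR reference for polymers, since Glu-C leaves the inserted strand four residues short and shifts nearby methyl peaks.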